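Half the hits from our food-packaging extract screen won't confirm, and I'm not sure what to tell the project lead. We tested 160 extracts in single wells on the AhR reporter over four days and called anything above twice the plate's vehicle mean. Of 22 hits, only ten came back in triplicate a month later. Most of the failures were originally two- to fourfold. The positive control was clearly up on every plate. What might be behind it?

Most likely, single-well noise pushed borderline extracts over the cutoff. Tell the lead that you have ten confirmed hits, and that losing weak ones is common in an unreplicated screen.

- Check noise first by comparing each hit with its plate's vehicle scatter. A strong positive control doesn't show that twofold is reliable.
- Map failures by day and well position. Clustering suggests edge effects, low vehicle wells or carryover, which call for retesting in a new layout.
- Compare vehicle signals between runs. Medium itself can activate AhR variably, masking weak hits. If the antagonist CH-223191 markedly lowers vehicle signal, try four-hour exposures in PBS or pure adult human serum, though rankings can differ between them.
- Consider storage losses, especially if the confirmed hits also weakened. Compare a few fresh extracts with stored ones.

Retest the twelve failures as triplicate dilution series with viability measurements and extraction blanks before calling them inactive. Include the near misses, since noise also hides real hits, and run future screens in duplicate on separate plates.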